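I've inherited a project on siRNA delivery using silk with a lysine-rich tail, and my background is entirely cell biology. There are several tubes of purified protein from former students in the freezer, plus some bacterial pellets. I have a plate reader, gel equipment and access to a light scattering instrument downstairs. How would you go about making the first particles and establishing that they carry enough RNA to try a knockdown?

I'd mix the protein directly with siRNA and use a gel shift to find the ratio that binds it all. The lysine tail should drive assembly, so leave the pellets frozen for now.

1. Check the best documented tubes by SDS-PAGE and choose one with a clean, full-length band. Spin out aggregates and measure A280 using the construct's extinction coefficient. Dialyse away any denaturant.
2. Mix 20 pmol siRNA with protein in 20 µl of RNase-free 10 mM HEPES, pH 7.4. Try N/P ratios (lysines per RNA phosphate, with about 42 phosphates per duplex) of 0, 1, 2, 5, 10 and 20. Leave for 30 minutes at room temperature.
3. Run on 2% agarose and find the lowest ratio where free RNA disappears.
4. Scale up that ratio and the next for light scattering, aiming for roughly 100 to 300 nm. Check in PBS too, since salt can cause clumping.

With around 90% bound, try 50 nM siRNA and measure mRNA at 48 hours. Include scrambled siRNA particles, a lipid transfection control and a viability check.

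If particles won't form, add the mixture to ten volumes of 2 M potassium phosphate, pH 8, then wash and recheck loading. If binding is poor, check the protein's A260/A280: a value near or above 1 suggests bacterial nucleic acid already occupies the tail.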